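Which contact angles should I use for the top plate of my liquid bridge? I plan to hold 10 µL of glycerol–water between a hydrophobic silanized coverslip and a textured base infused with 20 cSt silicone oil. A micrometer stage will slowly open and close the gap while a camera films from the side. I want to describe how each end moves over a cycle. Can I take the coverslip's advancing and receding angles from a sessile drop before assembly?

**Best answer:** Take them from the assembled bridge, with the oil present. Oil travels along the bridge to the coverslip, and the glass then covers a wider range of angles than it does between oil-free plates. Its angle changes steadily with the gap, with no advancing or receding plateaus. Your sessile-drop values would underestimate that range, and so would assuming that the oil makes the glass slippery.

Here is what to do.

1. Cycle a bridge between two oil-free silanized coverslips for reference, using your planned volume and speed. Record the plateau angles.
2. Assemble the real pair with a fresh drop. Frame the image so that both contact lines stay visible, and calibrate its scale.
3. Open and close the gap slowly for several cycles, recording the gap for each frame.
4. At each plate, measure the angle through the liquid and the contact radius, which is half the width of the wetted patch. Never average the two ends together.
5. Plot all four quantities against gap, keeping stretching and compression separate.
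6. Report the largest and smallest angles on the glass, along with the gaps covered. Do not call them advancing and receding angles, since they are not plateaus.

Expect the base to do most of the sliding at a nearly constant angle while the contact line on the coverslip barely moves. You need the radii to see this division of the motion. Swapping the plates will not remove it, and a quiet force trace would not rule it out, because the wider range brings no large force swings.

An oil ridge might pin the edge, or an oil cloak might lower the surface tension so that existing pinning spans more angles. The procedure captures the unequal response either way, though nobody has yet compared its predictions with those from dry angles. Describe your coverslip using the curves from step 5.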